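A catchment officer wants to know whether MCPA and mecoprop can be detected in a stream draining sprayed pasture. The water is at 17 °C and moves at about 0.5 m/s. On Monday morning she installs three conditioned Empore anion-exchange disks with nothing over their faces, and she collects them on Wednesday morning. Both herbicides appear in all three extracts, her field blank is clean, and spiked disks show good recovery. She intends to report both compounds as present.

**Which detail would an experienced analyst notice first?**

The disks spent only two days in the stream. That falls within the one to four days for which bare disks are suitable screening tools, and their rapid uptake helps with detection.

**When would this equipment cause trouble?**

After roughly seven days in a strong current, bare disks can lose their physical strength and become hard to handle and extract. That timing is poorly established across conditions, so anyone contemplating a long exposure should try spare disks first. Longer work normally calls for a 0.2 µm polyethersulfone cover and a calibration of the covered device. Even then, some herbicides reach half of equilibrium in six days, which limits the period that can be averaged.

**What should the officer do with her results?**

She should report both herbicides as present, as she intended. Her disks came out well before deterioration would be expected, and the replicates, blank and recovery support the finding. She should state the sampling dates, and she has no reason to repeat the work with covers.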